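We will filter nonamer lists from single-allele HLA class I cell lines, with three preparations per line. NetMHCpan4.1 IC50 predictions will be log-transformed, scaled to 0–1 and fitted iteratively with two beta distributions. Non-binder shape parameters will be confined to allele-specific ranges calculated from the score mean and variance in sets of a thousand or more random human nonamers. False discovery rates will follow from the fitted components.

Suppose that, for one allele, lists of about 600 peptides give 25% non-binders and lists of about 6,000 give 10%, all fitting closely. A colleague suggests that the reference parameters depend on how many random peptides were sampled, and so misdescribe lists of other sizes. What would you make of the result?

The colleague's explanation requires the reference shape to change materially with the number of random peptides sampled. The beta parameters are calculated from a mean and a variance, which describe how the predictor scores random nonamers for that allele. Sampling more peptides makes those estimates more precise without systematically moving them. With a thousand peptides, the standard error of the mean is already only about 3% of the score standard deviation. The variance is somewhat less precise because the scores are skewed, but is still adequate for setting bounds.

Nor does the reference need to match the size of the list. A non-binder receives the same score whether it appears among 600 peptides or 6,000, and the mixing proportion is fitted separately from the shape. The same allele-specific bounds apply to both sets of lists. Small errors in those bounds could shift the estimates slightly, but moving 15% of peptides between largely separated components would require a substantial mismatch, which is hard to reconcile with the close fits.

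Sampling noise in the lists is also too small. At 600 peptides, a proportion of 25% has a standard error of roughly two percentage points, somewhat more with component overlap, against an observed gap of fifteen.

There is an ordinary experimental explanation. The smaller lists contain about 150 non-binders and 450 binders, while the larger ones contain about 600 and 5,400. When ligand recovery is poor, co-purifying peptides and incorrect identifications can make up more of what is reported, although these numbers alone do not identify their source.

I would accept that the smaller lists really contain a higher proportion of predicted non-binders, about 25% against 10%. Keep the reference parameters and set each list's cutoff from its own fitted components, expecting the smaller lists to need a stricter threshold for the same false discovery rate.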